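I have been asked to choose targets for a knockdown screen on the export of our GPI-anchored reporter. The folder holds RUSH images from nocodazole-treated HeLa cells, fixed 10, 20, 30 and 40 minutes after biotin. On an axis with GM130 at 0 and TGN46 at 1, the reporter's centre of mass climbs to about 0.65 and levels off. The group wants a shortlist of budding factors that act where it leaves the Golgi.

Normally I would call the plateau the exit site and pick cisternal factors, but that treats an average as a location. The centre of mass is Σfᵢxᵢ, each cargo fraction times its position, so 35% cis plus 65% trans-Golgi network (TGN) also gives 0.65. The ER is probably still feeding the cis side, and I could screen the wrong compartment.

First I need a chase of at least 60 minutes, ending when the ER is empty but Golgi signal remains measurable. I'll add galactosyltransferase as a trans marker and see whether the reporter passes it.

Then I want immunogold electron microscopy at 35 minutes, scoring each cisterna and the TGN in more than 15 stacks. Two peaks would expose the mixture. I'll also blot a soluble, furin-cleavable version. Mostly intact protein in cells with only cleaved protein in medium would support TGN passage, although furin acts beyond the Golgi too.

Labs disagree about this route, so I must check our own reporter. TGN factors stay on the shortlist meanwhile.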